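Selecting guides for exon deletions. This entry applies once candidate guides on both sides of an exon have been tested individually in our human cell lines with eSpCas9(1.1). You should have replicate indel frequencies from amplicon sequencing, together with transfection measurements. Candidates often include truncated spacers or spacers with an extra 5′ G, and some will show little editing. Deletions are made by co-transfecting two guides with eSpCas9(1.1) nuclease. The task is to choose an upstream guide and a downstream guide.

1. Use the single-guide results to make your shortlist. Such results can wrongly exclude guides intended for D10A nickase pairs, where a weak cutter may work well with a partner. Our deletions use the same nuclease as the test, and each guide must make its own double-strand break, so the usual ranking applies.
2. Calculate (indel fraction − background) / transfected fraction for each well. This keeps differences in delivery from being mistaken for differences in cutting.
3. Keep the best two guides on each side, and drop those near background. A poor cut at either end limits deletion. Judge extended and truncated spacers by their measured activity, just like the others.
4. Resolve scores that fall within replicate variation by predicted off-targets, because either guide can create breaks elsewhere in the genome.
5. Co-transfect the leading upstream and downstream guides, and check for the deletion by PCR across the exon. Efficient cutting does not always lead to excision, so hold the runners-up in reserve.
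6. Sequence the junction in isolated clones and test for any remaining exon, since alleles can be repaired differently.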